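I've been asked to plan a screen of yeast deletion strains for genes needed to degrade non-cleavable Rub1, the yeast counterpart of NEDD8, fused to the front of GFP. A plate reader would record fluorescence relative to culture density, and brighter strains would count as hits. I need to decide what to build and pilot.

Directly joined NEDD8-GFP is dim in mouse EL4 cells, where fluorescence misses real accumulation. If Rub1 does likewise in yeast, I'd lose hits. A SIINFEKL spacer improves the EL4 signal while preserving rapid degradation, so I'll try it between Rub1 and GFP. My pilot will block ubiquitination and compare fluorescence gained per protein gained, measured by GFP blot, against a known fluorescent, ubiquitination-dependent unstable GFP. I'll launch the plate screen only if intact fusion accumulates with a similar ratio, and blot negative candidates before excluding them.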